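ATSL, the acetylated diamagnetic analogue of the spin label MTSL, looks like an ideal reference for paramagnetic relaxation enhancement (PRE) measurements. Yet on the flexible phosphopantetheine arm of mACP9, a type I polyketide synthase acyl carrier protein, it splits several amide peaks into pairs of comparable intensity. The doubled sites include those with the strongest PREs, so the reference fails where you need it most. Neither peak of a pair matches the apo or holo protein. Mass spectrometry gives no warning, showing one species at the expected mass. Be alert whenever you plan a separately labelled reference for a probe on a mobile arm.

Make the reference by reducing the MTSL sample itself with ascorbate. At the same attachment site, this gives single peaks close to their holo positions.

The doubling depends on ATSL's acetylated head group, and the disulfide linkage alone does not produce it. The ATSL-loaded arm is also less mobile than the unloaded arm. A likely explanation for the doubling is that the arm docks against the protein in two long-lived conformations, although the label itself could instead have two slowly interconverting isomers.

A workable protocol is to label with a tenfold molar excess of MTSL for 16 hours at 20 °C, remove free label and collect all paramagnetic data first. Then add a fivefold molar excess of ascorbic acid from a 200 mM stock directly to that sample and incubate for two hours at 25 °C. Avoid DTT and TCEP, which detach the label. Recheck the pH and confirm that bleached peaks have returned and stopped growing before repeating the measurements.

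Overlay the ¹H-¹⁵N HSQC spectrum of any reference on that of the protein without the probe, at matched pH and temperature. Accept full-strength, single peaks close to their original positions, and reject a reference with doubling. Single peaks alone do not prove that the arm swings freely.

Both the doubling and its remedy are established for this one protein. Other carrier proteins, attachment sites and conditions may behave the same way, so do not assume that ATSL is safe there. Start with ascorbate-reduced MTSL, run the overlay, and use ATSL only where it passes the same check.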